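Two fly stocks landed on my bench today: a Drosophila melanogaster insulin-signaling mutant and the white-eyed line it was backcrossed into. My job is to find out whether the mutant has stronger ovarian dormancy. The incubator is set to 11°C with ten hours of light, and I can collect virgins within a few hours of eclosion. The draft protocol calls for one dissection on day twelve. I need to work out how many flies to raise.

Day twelve probably falls before arrest is deepest. I expect an early wave of yolk in roughly half the females, a low around week three, and a return to about half by weeks six to nine, all in the cold. The mutant might reach a lower minimum or stay arrested longer, and one date cannot distinguish those.

I will sample both stocks at weeks 0, 1, 2, 3, 4, 6 and 9, adding week 12 for maintenance. Four independent vials of ten per stock and date come to 640 females. I will count those with any chamber at stage 8 or later, recording the top stage and degeneration, then compare whole curves. Each point near 50% carries a 95% margin of at least 15 points or so.

My expectations rest on few strains, and a white-eyed background may dip only modestly, so I must find each stock's own low. I also need extras: fresh virgins as negatives, week-old females from 25°C as positives, and a group rewarmed at three weeks to confirm that eggs mature.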